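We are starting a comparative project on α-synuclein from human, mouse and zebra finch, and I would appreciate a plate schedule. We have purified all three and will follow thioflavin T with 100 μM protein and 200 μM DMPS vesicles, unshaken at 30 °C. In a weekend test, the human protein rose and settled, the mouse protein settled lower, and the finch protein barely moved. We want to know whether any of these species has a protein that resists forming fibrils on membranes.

Begin with a 600 h pilot, and record all three proteins for at least 400 h. On DMPS, a single substitution in the human protein can delay the main rise by 200–300 h, after which the signal may exceed wild type fiftyfold. A weekend cannot separate resistance from delay. Those timings may not transfer to other species, so let the slowest protein's last transition set your final duration.

Read every 20 minutes in a foil-sealed nonbinding plate containing 0.01% sodium azide. Choose one gain that holds the human plateau below 1% of the detector's limit, or a late surge may be clipped.

Take starting circular dichroism spectra, and harvest extra wells for spectra and electron microscopy at 200, 400 and 600 h. Include the flat samples, whose structure may still be changing.

Compare species at several common times, and verify late rises with a new preparation, β-sheet signal near 218 nm and visible fibrils. Measure leftover soluble protein to compare amounts. If the finch trace never moves, report no rise detected within 600 h.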